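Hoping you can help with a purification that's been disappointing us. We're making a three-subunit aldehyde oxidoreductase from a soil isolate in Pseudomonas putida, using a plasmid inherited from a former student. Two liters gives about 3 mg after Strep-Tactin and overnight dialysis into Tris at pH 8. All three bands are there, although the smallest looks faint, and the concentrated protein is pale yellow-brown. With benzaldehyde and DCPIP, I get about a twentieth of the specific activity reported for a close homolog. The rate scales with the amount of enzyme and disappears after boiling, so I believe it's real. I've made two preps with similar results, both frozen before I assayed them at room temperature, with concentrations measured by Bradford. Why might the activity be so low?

Most of your protein probably lacks a complete molybdenum cofactor. The color reports on flavin and iron-sulfur centers, so it says little about the active site.

1. Cofactor maturation may be limiting. Sequence the whole plasmid and compare it with the native operon, looking for an omitted XdhC-like chaperone or MocA-like cytidylyltransferase. Coexpress whatever is missing, add 1 mM sodium molybdate, and induce gently at 20 °C.

2. The small iron-sulfur subunit may be underrepresented, although small proteins also stain weakly. Check assembly by size exclusion and record a spectrum. An A450/A550 near 3 is typical, while a much higher ratio suggests missing clusters. If so, strengthen that subunit's ribosome binding site and supplement iron.

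3. Dialysis or freezing may be inactivating it. Assay fresh eluate, dialyzed protein and a thawed aliquot from one prep. If activity drops, desalt promptly and flash-freeze in 10% glycerol.

4. The assay may not suit this enzyme. Match the published pH, temperature and acceptor, try adding PMS, and vary benzaldehyde from 10 µM to 2 mM, since substrate inhibition is common.

Try the assay changes first, and send existing protein for ICP-MS. Expect about one Mo and four Fe per heterotrimer, or eight Fe for PaoABC-like enzymes. If molybdenum is present but activity stays low, try anaerobic resulfuration with sulfide and dithionite, or express in the original isolate.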